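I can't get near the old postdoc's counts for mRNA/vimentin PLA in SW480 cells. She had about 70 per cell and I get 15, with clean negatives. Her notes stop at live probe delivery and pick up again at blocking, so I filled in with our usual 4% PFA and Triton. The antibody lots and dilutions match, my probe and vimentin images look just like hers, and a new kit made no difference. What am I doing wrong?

My best bet is the fixation you had to fill in. She may well have used cold methanol, which is common for vimentin. PFA can lower mRNA/vimentin PLA counts while probe and vimentin images look fine, possibly because crosslinking masks epitopes or hinders the reaction. Your probes have already hybridized in the live cell, so you can fix to suit the protein.

Deliver probe to one batch of coverslips and split them two ways: your current method, and methanol for 10 minutes then acetone for 2, both at −20°C, with no Triton. I wouldn't count on gentler PFA, since even 1% can cost signal, in PBS or cytoskeletal buffer. Wash the methanol set three times in PBS without letting it dry, then process everything together with an untagged probe negative for each condition. Compare puncta per unit probe volume in about 30 cells each. If counts climb while the probe signal holds and negatives stay clean, you have your fix.

If nothing changes, look at the other missing step, recovery after delivery. Compare about 15, 30 and 60 minutes, since probes need time to bind. Also stain for the tag itself, because a bright dye doesn't prove the tag is there.

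Before any bench work, run her raw images through your counting method, as a single plane versus a full stack can produce a large gap. Her file names or a quick email might settle the fixative too. Should the gap persist, thaw her cell stock and match her confluence.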